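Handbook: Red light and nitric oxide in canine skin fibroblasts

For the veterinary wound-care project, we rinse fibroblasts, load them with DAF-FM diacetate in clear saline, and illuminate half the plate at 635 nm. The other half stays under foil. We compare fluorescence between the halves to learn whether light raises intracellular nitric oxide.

These readings come from cells that lost their fuel when you removed the medium.

1. Include 8 mM sodium pyruvate during exposure, because unfed cells may show no light response.
2. Never swap fuels untested. Pyruvate can support a rise of about 15%, whereas succinate can give a fall of about 20%.
3. Pilot pyruvate, no substrate and your intended fuel, each with covered controls, because these expectations rest on one retinal cell line.
4. Compare lit and covered wells within each buffer, since fuel also shifts the baseline.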